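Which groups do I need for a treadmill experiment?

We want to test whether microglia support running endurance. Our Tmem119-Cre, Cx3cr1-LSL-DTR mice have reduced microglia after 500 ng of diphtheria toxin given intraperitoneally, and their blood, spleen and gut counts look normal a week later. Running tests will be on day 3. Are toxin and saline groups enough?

Most people would simply add toxin-treated littermates lacking the receptor. Include them, but they cannot reveal receptor-dependent killing elsewhere. Lung interstitial macrophages express both your genes and vanish within a day at around a tenth of your dose. First search expression data across organs for other susceptible populations. Then try 0, 50, 150 and 500 ng, collecting brain, lung and those tissues on days 1, 3 and 7, because late sampling misses transient loss. If no dose removes only microglia, add low-dose runners with verified lung depletion and intact microglia through testing. Whether lung macrophage loss affects running remains unestablished.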